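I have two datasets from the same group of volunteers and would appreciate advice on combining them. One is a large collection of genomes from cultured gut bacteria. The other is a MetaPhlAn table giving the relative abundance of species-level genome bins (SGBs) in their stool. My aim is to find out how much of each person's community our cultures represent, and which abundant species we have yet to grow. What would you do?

The standard move is to name each genome after its most similar SGB, but MetaPhlAn's markers may place that organism elsewhere. This can affect a complete bin despite matching databases, sending you hunting for a species already in your freezer.

Treat FastANI hits to your release's centroids (above 94% identity and 30% aligned fraction) as a first pass. Then sample every bin randomly, even the clear-cut ones, and add all genomes that failed. Try three to five per bin, though that number is unproven, or use everything if you have only a few hundred.

Turn each genome into simulated reads at tenfold depth and your stool read length. Run each through your unchanged MetaPhlAn pipeline, looking for one dominant SGB.

Matching labels stand. A unanimous alternative replaces the label throughout that bin, while a split calls for profiling every member. Failed genomes inherit the profiler's call or, lacking one, are dropped. Retain both labels and merge on the exact printed identifier. Isolates invisible in their own reads have unknown abundance. This aligns your datasets without settling which taxonomy is right.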